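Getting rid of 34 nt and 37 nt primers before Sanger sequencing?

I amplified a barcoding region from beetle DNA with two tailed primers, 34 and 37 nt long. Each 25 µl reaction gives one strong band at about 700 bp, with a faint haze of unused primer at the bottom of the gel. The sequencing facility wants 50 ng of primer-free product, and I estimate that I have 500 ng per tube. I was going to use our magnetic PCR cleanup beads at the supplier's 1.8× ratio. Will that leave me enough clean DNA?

Best answer: Yes, follow the supplier's protocol.

Lengths like 34 and 37 nt call for special care when those are the strands you want to keep. Single-stranded DNA of roughly 20–70 nt needs added isopropanol to bind these beads well, and recovery depends steeply on both length and alcohol concentration. Your wanted product is 700 bp, which binds readily in the ordinary PEG and salt buffer. The primers will mostly stay in the liquid you discard, and adding isopropanol would only encourage them to carry over.

Mix 45 µl of resuspended beads into each 25 µl reaction and wait five minutes. Put the tubes on the magnet and remove the supernatant once it clears. Wash twice with fresh ethanol at the strength the supplier specifies, let the pellet dry briefly, and elute in 30 µl of water.

You should recover most of the amplicon, and even losing half would leave several times what the facility needs. Measure the eluate by fluorometry, dilute it to the requested concentration, and send it off.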